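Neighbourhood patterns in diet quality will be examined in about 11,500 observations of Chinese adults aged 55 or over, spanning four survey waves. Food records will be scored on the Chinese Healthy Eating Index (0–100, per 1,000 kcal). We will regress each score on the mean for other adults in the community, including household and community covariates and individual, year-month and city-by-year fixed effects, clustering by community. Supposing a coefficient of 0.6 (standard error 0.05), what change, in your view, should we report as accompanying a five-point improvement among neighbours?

The arithmetic gives me 0.6 times five, or three points, so what I need to settle is what those points describe. With these fixed effects, the coefficient relates changes in a person's score to changes in their neighbours' mean, after removing survey timing and citywide shifts. Stable preferences and stable differences between communities are already accounted for.

My first concern is that neighbours share changes below the city level. A new market, local prices or a different interviewer could move everyone's recorded diet together. Each person also contributes to their neighbours' means, and any influence runs both ways. Could that be large? With twenty or so respondents per community, a shared component of only roughly 7% of the remaining variance could produce a slope near 0.6 without anyone influencing anyone. That would undermine a causal claim, but you ask what accompanies an improvement, and shared changes legitimately belong in that association.

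I also wonder whether the slope is mechanical. Including someone in their own community mean would build in a positive relationship, but you have left them out. Leaving them out while using city-by-year effects can pull the slope downward, especially with few communities per city, so it wouldn't manufacture this positive result.

I'd report that a five-point rise in neighbours' mean score is associated with a three-point rise in an individual's own score, with a 95% confidence interval of about 2.5 to 3.5, conditional on the covariates and fixed effects. These are points on the 0–100 energy-adjusted index. I would keep the wording associational and apply no social multiplier, since the five points already describe the neighbours' total observed change.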